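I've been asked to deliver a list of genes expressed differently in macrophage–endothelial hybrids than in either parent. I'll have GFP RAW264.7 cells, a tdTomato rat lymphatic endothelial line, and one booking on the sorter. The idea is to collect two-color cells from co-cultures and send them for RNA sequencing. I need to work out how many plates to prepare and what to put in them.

My gene list depends on sorting enough real hybrids, so the medium comes first. I would normally leave everything in 10% FBS, but then I should expect fewer than one endothelial cell in fifty to be double-positive. Without serum, that can reach roughly three in ten, though I don't yet know whether our rat line responds as strongly.

I'll plate one macrophage per 2.5 endothelial cells in DMEM with 5% FBS. The following day I'll wash three times with DPBS and start five days in serum-free, low-glucose DMEM with 10 mg/mL BSA, using a low-endotoxin, fatty-acid-free grade. The parental controls get the same treatment, or my list could simply reflect starvation.

What might fool me? If endothelial cells die, macrophages could swallow their remains and land in my sort gate. I'll rehearse once in both media, with endothelial-only wells for reference, counting live endothelial and double-positive cells and inspecting 50–100 candidates with Hoechst. If BSA gives more per well, and most show diffuse red and green around multiple intact nuclei, I'll calculate the plate number from those counts and sort from BSA cultures.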